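Losses during sample handling are seldom a fair draw. When the chance of being kept is tied to the trait under study, the survivors give a slanted picture.

In population genetics, analysts may retain only DNA positions successfully read in nearly every genome. Variable positions fail most often, so this tidy dataset understates diversity and looks too much like the reference sequence.

In blood cultures labelled overnight with a perfluorocarbon imaging agent, monocytes can dwindle in the harvest while viability looks normal. They possibly remain attached to the vessel, though loss of their identifying marker could also explain it.

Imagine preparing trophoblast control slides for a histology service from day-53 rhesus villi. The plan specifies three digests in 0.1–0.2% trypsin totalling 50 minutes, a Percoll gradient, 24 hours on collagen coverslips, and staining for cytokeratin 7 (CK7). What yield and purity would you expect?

Only cells freed by a deadline reach these slides, so the cases line up as follows.

- The three-digest limit matches the completeness filter and the flask harvest.
- Cells still in the villi match the variable positions and any stuck monocytes.
- Strong CK7 staining reassures falsely, like complete data or good viability.

Expect a low yield and a skewed population. The nature of the skew is particular to this tissue: nearly all cells will show CK7, but around half will also carry vimentin, and their identity is unknown.

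The CK7-positive, vimentin-negative trophoblasts come mainly in rounds 4–8, exceeding 90% after Percoll and plating. Make the slides from those rounds, using five additional agitated digests of 30 minutes in 0.2% trypsin, each quenched with serum to 10%. Stain for both markers, and subtract double-positive cells from the CK7 count before dividing by total nuclei.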